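Dear student,

Seeing few fibres in a dish of transfected C2C12 muscle precursors, you might decide that the line fuses poorly. But cells transfected in suspension with the polymer GenJet often stay rounded, whereas those treated as an attached layer go on to fuse. Detachment and concentrated polymer possibly stress them.

More generally, what cells achieve in an assay can reflect what we did while setting it up. That brings me to your question.

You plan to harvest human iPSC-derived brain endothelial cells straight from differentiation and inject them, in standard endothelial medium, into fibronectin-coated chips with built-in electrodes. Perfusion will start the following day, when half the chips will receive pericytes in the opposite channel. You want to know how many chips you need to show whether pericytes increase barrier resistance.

Your cells, like the muscle precursors, must build close contacts just after being suspended. If they do so badly, the endothelium-only chips will read low, and any help with recovery will be scored as barrier induction. More chips would only make that error more precise.

On filters, the problem is established. Even fresh cells need 10 µM Y-27632, a ROCK inhibitor, for their first 24 hours. Without it, resistance can halve, and pericytes recover the missing half. I suspect the same in chips, though flow could change matters.

As you cannot load a chip with attached cells, test the drug before fixing your numbers. Cross inhibitor with pericytes to make four groups, using duplicate chips from three differentiations, or 24 chips altogether. Flush both channels at 24 hours, before the pericytes enter. If their benefit disappears with inhibitor, treat it as rescue. Size the main experiment from the variation between differentiations in the inhibitor-treated groups.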